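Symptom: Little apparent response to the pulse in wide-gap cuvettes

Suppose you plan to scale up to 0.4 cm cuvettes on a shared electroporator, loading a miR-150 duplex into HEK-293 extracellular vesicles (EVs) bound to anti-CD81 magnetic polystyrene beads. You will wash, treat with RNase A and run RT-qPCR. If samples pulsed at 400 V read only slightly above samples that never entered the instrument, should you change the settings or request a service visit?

Deal with the beads first. They adsorb mimic without a pulse, so the problem follows them to any cuvette or instrument. Some of that mimic survives washing and RNase, raises both readings, and pushes their ratio toward one. Repeating washes or increasing the enzyme gains little.

Rerun the experiment as follows.

1. Suspend the EV-beads in electroporation buffer containing 25 µg/mL poly(A) carrier RNA and leave them for 5 minutes at room temperature. These are starting values. This is the main correction, and it must come before the mimic goes in.

2. Add the duplex to 10 ng/µL. Set aside a no-pulse sample from the same blocked mixture, since some background will remain.

3. Pulse at 400 V, which gives the customary 1 kV/cm across this gap.

4. Place every sample in 5 mM EDTA and keep it on ice for 45 minutes.

5. Pull down the beads with a magnet and wash once with RNase A at 200 µg/mL in TE. Replace with fresh RNase solution and rotate for 20 minutes at room temperature.

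6. To get the widest separation, put all tubes at −20 °C for three days, still in RNase solution. Freezing takes more signal from unpulsed samples than from pulsed ones. U6 RNA drops by about half, which is expected.

7. Quantify miR-150 relative to U6, then divide the pulsed value by the no-pulse value. In the standard format, this combined treatment brings measured loading to about that of conventionally electroporated free EVs.

Once background is down, 3 kV/cm is worth trying alongside, which means 1,200 V here. A single comparison supports higher signal at that field, and the extra could come from RNase-resistant aggregates instead of encapsulation.

Hold off on the service visit. Repeat the 400 V run with blocked beads and judge it against the identically processed no-pulse sample.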